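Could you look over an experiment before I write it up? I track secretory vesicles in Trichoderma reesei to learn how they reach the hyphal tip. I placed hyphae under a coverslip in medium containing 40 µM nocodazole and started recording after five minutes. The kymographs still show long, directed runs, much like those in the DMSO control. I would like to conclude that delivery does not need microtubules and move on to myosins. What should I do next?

Writing this up now could dismiss microtubules while your vesicles are still riding them. Yeast-sized doses can fall severalfold short in filamentous fungi: Podospora anserina keeps bundles at 175 µM and needs about 350 µM to lose them immediately. Dissolve nocodazole at 10 mg/mL in DMSO, and test about 30, 60, 120, 240 and 350 µM on a fluorescent tubulin strain, keeping your five-minute delay and matching solvent. Repeat the kymographs at the lowest dose that removes bundles. Support is limited and findings vary between labs, so verify the requirement in Trichoderma yourself.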